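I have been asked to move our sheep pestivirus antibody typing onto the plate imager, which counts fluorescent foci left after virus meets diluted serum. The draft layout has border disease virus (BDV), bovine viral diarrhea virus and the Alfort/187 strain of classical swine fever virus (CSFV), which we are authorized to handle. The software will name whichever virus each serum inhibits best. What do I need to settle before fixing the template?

The strains matter most. Sheep infected with the Italian ovine pestivirus, a CSFV relative, neutralize genotype 2 CSFV strongly, but generally neutralize genotype 1, including Alfort/187, less well than BDV. That is known for subgenotype 2.3 strains in pregnant ewes about six weeks after experimental infection. Our software could likewise pick BDV wrongly.

I'll put genotype 2 Diepholz in every first run, plus the ovine virus if obtainable, and titrate each to endpoint. Neither reliably separates ovine pestivirus infection from CSFV, so when either clearly leads, I'll report "CSFV-related" and contact the veterinary authority.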